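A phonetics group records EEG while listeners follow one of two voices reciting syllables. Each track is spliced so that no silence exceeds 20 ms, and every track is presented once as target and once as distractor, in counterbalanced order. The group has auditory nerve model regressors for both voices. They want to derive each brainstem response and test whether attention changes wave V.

Model the EEG as each regressor convolved with its response, plus noise. For uncorrelated voices, each spectrum relation reduces to Y = HX + N, and least squares gives the response as IFFT[Σ conj(X)·Y / Σ|X|²], summing over trials.

When speech contains pauses of around half a second, N includes attention-dependent cortical offset and onset responses correlated with X. These shift the baseline and call for zeroing the EEG during pauses. Here no silence exceeds 20 ms, so that term is absent, and the tracks match across conditions. Deconvolve the unmasked EEG, correct for model latency, and compare the 4–9 ms maxima.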